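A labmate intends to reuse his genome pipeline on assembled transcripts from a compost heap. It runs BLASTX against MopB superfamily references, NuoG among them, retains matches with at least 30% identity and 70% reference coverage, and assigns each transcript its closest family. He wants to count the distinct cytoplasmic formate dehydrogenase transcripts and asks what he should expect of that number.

His number could be too high. In prokaryotic genome searches, apparent NuoG subunits lacking the metal ligand can pass as formate dehydrogenase despite NuoG references. That rests on thin evidence, with no established rate, and for transcripts it is a risk to test. He should translate and align every assigned transcript, strong matches included, and inspect the ligand position for cysteine or selenocysteine, treating in-frame UGA as a candidate. Transcripts incomplete between the N-terminal iron-sulfur cluster and that position remain unresolved. He should report the ligand-bearing count and list unresolved transcripts separately.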